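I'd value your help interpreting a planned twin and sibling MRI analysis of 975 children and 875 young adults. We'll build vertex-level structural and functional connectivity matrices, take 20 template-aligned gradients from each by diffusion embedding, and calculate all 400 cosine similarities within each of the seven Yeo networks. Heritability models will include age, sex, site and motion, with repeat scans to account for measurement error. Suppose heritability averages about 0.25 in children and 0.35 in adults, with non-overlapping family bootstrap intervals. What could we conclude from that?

Let's start with what we're averaging. Seven networks times 400 similarities gives 2,800 correlated measures of structure-function coupling. With perhaps 100 to 200 identical twin pairs per group, each heritability has a rough standard error of 0.1, as large as our gap. But if the measures behave like even 25 independent traits, the error on their mean falls to about 0.02. Resampling families preserves their correlations, so separated intervals are credible.

Could noise produce the gap? Suppose true heritability were 0.5 in both groups, with reliability of 0.5 in children and 0.7 in adults. We'd observe exactly 0.25 and 0.35. That is a realistic difference, especially for later gradients, where the signal runs thin. However, our repeat scans separate that noise from stable variation, and we also adjust for motion and site. To explain the whole gap, leftover artefact would have to inflate the children's stable variance by about 40% relative to the adults'. Some may survive, particularly if repeats share a session, but that is a lot to ask.

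What about the atlas? Coarse parcels can blur connectivity, but we build gradients at the vertex level and use the networks only to summarise them, each over probably thousands of vertices. Boundary mismatches affect a minority of those, and both groups share the same definitions. Another atlas might nudge both means, but it would have to shift them differentially by about 0.1 to erase the contrast, which seems unlikely.

So we could conclude that this coupling is modestly heritable, and more so in these adults, with genetic differences explaining on average about a quarter of stable variation in children and a third in adults. That fits a developmental increase, although separate cohorts cannot establish change within individuals. Since heritability is a ratio, we'd inspect the variance components to see whether genetic variance is higher or environmental variance lower.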